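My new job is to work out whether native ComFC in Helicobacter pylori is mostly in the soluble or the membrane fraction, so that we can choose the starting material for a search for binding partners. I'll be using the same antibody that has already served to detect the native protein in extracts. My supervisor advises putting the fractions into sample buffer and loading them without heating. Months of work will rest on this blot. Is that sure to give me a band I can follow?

If I boiled these samples out of habit, I would lose the ComFC signal and have nothing to choose a fraction by. I wouldn't have predicted that for a globular protein of about 190 residues that purifies without detergent, but with this antibody it is what happens.

So yes, the advice works. Unboiled extract gives a specific band, and although it is weak, it is good enough to follow through fractionation. I have the very protein and antibody for which that is known. Aggregation and loss of a folded epitope are both untested guesses at the reason, and I don't need to choose between them.

Here is what I'll do.

1. I'll break wild-type and deletion cells in cold buffer with protease inhibitors, clear the unbroken cells, and save some total extract.

2. I'll pellet the membranes in a chilled ultracentrifuge, keep the supernatant, and resuspend the pellet in a known volume.

3. With the gel already set up, I'll add SDS sample buffer and load immediately, without heating. Nothing should sit around, as I no longer have a step that cooks the proteases.

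4. I'll load equal cell equivalents of total, soluble and membrane material, and check the separation with a marker for each compartment.

5. I'll call a band ComFC only if the deletion lacks it. Position alone is unreliable in unboiled samples.

6. If even the total extract is blank, I'll treat the run as uninformative and find my detection limit by spiking folded, purified ComFC into unboiled extract.

Any membrane-associated partners we blot later will need their own boiled and unboiled comparison on the first gel, as would a replacement ComFC antibody. For this job, every ComFC sample goes on unheated, and we'll start the partner search from the fraction holding most of the specific band.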